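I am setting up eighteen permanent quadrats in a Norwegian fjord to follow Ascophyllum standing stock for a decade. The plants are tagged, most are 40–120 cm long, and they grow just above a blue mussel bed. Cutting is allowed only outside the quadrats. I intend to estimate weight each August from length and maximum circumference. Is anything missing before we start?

Plan for the August with the most mussels. Once they settle in the canopy, they swell its circumference, and their threads bind it so that separating shoots breaks them. You would record false growth or cause real loss.

Use basal circumference instead, even though maximum circumference calibrates better. For each holdfast with shoots over 10 cm, record the longest length, L, and the girth, c, of all shoots 2–3 cm above the attachment, always with the same tape position and tension. Note fouling without disturbing it. Length suffices at 2–10 cm, and smaller plants need only counting.

Outside the quadrats, measure, harvest, clean and weigh around 200 plants. Fit ln(weight) = a + b ln(L × c), with a separate ln(L) fit for small plants. Back-transform, multiply by exp(residual variance/2) and total per square metre. Rely on those totals more than on individual changes.

This advice comes from limited field experience. To see how much it matters in your fjord, tape some fouled plants outside the quadrats before and after removing their mussels.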